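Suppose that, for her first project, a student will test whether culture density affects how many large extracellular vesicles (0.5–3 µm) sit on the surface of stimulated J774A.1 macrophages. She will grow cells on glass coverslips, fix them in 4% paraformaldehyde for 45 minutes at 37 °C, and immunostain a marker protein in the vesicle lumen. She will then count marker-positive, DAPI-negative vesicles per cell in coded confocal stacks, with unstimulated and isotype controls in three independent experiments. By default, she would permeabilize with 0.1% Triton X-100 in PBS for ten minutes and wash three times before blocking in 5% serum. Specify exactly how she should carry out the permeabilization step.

The marker is in the lumen, so antibodies have to cross the vesicle membrane, but the vesicles must also stay intact and attached to be counted. I need to know whether the default achieves both.

Paraformaldehyde cross-links proteins and leaves lipids largely unfixed. Forty-five minutes at 37 °C will stabilize the cells well, but a large vesicle may have little internal scaffolding and only a small attachment to the surface. Triton dissolves membranes, so ten minutes followed by three washes could empty or detach vesicles while the cells still look fine. Isotype controls and coded stacks would not reveal that loss, and unstimulated cells should have few vesicles anyway. I also cannot assume that the loss would cancel between densities, since crowded cells may shelter vesicles from washing.

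Leaving out detergent would preserve more vesicles, but fixation alone opens membranes unreliably, so some would go unstained. Saponin makes pores in cholesterol-containing membranes while leaving most of the bilayer in place, and vesicles derived from the plasma membrane should have ample cholesterol. Its poor access to nuclei does not matter for DAPI. Its effect is reversible, so it must stay present during antibody staining.

I cannot tell how fragile these particular vesicles are, but Triton poses a real and avoidable risk of undercounting, so I would replace it. After fixation she should rinse gently in PBS, then permeabilize and block together in PBS with 0.05% saponin and 5% serum for 30 minutes at room temperature. She should go straight into primary antibody and keep 0.05% saponin in both antibody solutions and the intervening washes, finishing in plain PBS. Liquids should be exchanged slowly at the well wall, without shaking or letting the coverslip dry. Before the density series, she should image the same fields of one fixed, stimulated coverslip by transmitted light before and after staining, to confirm that the vesicles remain and become labeled.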